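This method uses modulated fluorometry to estimate non-photochemical quenching (NPQ) in leaves with open photosystem II centres. The usual comparison of dark-adapted Fo with Fo′ under far-red can underestimate NPQ, because a built-in far-red source can slightly raise the measuring-light intensity. Fluorescence scales with that intensity, so a brighter beam inflates Fo′. Small errors matter when Fo′ is close to Fo: at a true Fo/Fo′ of 1.10, a hypothetical 2% inflation lowers calculated NPQ by about a fifth.

Check your instrument by toggling far-red several times on an inert fluorescent standard and a non-fluorescent blank at your working settings. If either signal changes, first try subtracting any blank offset and dividing readings taken under far-red by the standard's remaining on/off ratio. Confirm that this removes the step on a second standard of different brightness.

One way to collect the data is to measure Fo and Fm after overnight dark adaptation, then apply 10-minute red-light steps spanning 25 to 1,135 µmol m⁻² s⁻¹. After each step, read Fo′ under far-red during a 10-second break in the red light. With centres reopened, record F′ just before a saturating pulse (1 second, 8,000 µmol m⁻² s⁻¹) and Fm′ during it. Apply any far-red correction. One way to allow for photosystem I fluorescence is to subtract a constant estimate of it from all readings. Then calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

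In cabinet-grown wild-type Arabidopsis, NPQopen remains about a third below NPQclosed after correction. This gap depends on whether centres are open or closed, and does not come from NPQ relaxing during reopening. Its size varies with genotype, so do not use it as a conversion factor.

To check for relaxation in your own leaves, regress Fm/F′ − 1 on Fm/Fm′ − 1, using pairs recorded within a second and with centres almost fully and equally open before each pulse. The slope estimates NPQopen/NPQclosed, and the intercept approaches Fm/Fo − 1. In wild-type Arabidopsis, the slope matches the direct ratio. Both estimates use corrected readings, so their agreement does not test the far-red correction.

The far-red artefact can occur on a Walz MINI-PAM-II, and the toggle check is cheap enough to run on any fluorometer or far-red source. By default, run it before measuring leaves, and skip the far-red correction if neither the standard nor the blank responds.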